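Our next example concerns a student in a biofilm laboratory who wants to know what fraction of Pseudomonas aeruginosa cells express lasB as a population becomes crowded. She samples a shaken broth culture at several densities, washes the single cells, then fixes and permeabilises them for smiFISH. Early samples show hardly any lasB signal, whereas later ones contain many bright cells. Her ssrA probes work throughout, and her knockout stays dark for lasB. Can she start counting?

Notice that these are washed, single cells from broth. Had she been looking for RNA on a biofilm's extracellular DNA fibres, darkness could mean that the DNA was blocking her probes, and she would need a mild DNase I digestion first. But her targets are inside permeabilised bacteria, with no fibres to hide them. So yes, she can count. She sets a threshold from the knockout, applies it at every density and divides positive cells by total cells. The faint early samples can be read as low expression.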